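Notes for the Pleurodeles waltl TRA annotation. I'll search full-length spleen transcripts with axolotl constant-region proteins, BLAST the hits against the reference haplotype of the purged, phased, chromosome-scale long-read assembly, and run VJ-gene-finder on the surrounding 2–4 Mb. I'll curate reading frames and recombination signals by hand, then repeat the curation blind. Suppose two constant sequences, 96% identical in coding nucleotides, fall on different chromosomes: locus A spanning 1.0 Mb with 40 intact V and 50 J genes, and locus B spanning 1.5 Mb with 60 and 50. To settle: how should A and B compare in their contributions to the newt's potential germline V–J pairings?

B should contribute 1.5 times as many potential pairings as A: 60 × 50 = 3,000 against 40 × 50 = 2,000, or 60% and 40% of 5,000 in total. V and J genes join within a locus, so the two products are added.

Could these be two haplotypes of one locus? That would require a megabase-scale copy to survive phasing and purging and then be scaffolded onto the wrong chromosome. A 4% coding difference is also much more than I'd expect between constant-region alleles, and fits duplicated genes well. I'll count A and B as separate loci, with B's larger share coming entirely from its 20 extra V genes.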